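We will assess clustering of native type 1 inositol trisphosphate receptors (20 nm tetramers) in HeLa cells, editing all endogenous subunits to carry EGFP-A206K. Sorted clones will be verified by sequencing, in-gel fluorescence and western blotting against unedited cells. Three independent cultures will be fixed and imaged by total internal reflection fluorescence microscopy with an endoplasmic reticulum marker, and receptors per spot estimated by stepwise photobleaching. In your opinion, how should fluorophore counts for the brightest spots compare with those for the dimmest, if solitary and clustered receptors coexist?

With every subunit tagged, a solitary receptor carries four EGFPs. A 20 nm tetramer and a small cluster both appear as roughly diffraction-limited spots, so the distinction rests on counting. If that count proved misleading despite clean sequencing, gels and blots, the cause would have to be something those checks cannot see.

One candidate is clustering caused by the tag. Ordinary EGFP dimerises weakly, and four copies on a membrane-confined protein could link receptors without changing their sequence, size or abundance. However, A206K disrupts that interface and weakens association by orders of magnitude, making tag-driven clusters unlikely here.

A second is incomplete counting. Some EGFP is immature, damaged by fixation or bleached during focusing. If roughly 70 to 80% is detectable, a tetramer usually gives two to four steps. The same fractional loss applies to clusters, so the contrast survives. Steps also merge in bright spots, but dividing initial intensity by the size of late single steps from the same spot gives a usable estimate and largely corrects for depth in the evanescent field.

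A third is chance overlap of solitary receptors along the reticulum. This could produce some spots with two receptors' worth of signal. Where spots are sparse enough to resolve individually, it should rarely produce five or more, and random placement along the imaged reticulum provides the appropriate comparison.

If solitary and clustered receptors coexist, the brightest spots should therefore contain several times as many fluorophores as the dimmest. The dimmest should show at most four steps, commonly two or three, consistent with single tetramers. The brightest should clearly exceed four and could reach tens, depending on cluster size. Receptor number is approximately the count divided by four times the detectable fraction, so 24 fluorophores at 75% detection would represent about eight receptors. Dark tags will smear the distribution, so sharp peaks at multiples of four should not be expected.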